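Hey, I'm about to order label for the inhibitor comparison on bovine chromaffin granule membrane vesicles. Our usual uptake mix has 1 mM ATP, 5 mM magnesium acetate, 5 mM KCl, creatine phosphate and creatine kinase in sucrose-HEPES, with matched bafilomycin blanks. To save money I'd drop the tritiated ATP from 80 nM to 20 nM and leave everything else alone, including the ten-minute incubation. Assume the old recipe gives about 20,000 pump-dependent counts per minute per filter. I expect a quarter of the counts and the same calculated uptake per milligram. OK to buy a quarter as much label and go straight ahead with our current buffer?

The label is a tracer in 1 mM unlabelled ATP, so dropping it from 80 to 20 nM changes total ATP by only 0.006%. The proton pump and nucleotide transporter see effectively the same substrate concentration. Specific activity falls fourfold, and the same transport should give about 5,000 pump-dependent counts per minute.

During incubation, some labelled ATP will be hydrolysed to ADP, but creatine kinase returns it to ATP with the tritium still attached. Any ATP released from the vesicles dilutes the label by the same proportion in both recipes. The buffer could matter because chloride affects both the transporter and the balance between membrane potential and pH gradient. However, 5 mM chloride is compatible with potential-driven uptake, and the stated signal already comes from this mixture.

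At filtration, vesicles that leak or pass through the filter should take the same fraction of the signal with them as before. Label that sticks to filters or membranes competes with the same excess of cold ATP, so the bafilomycin blank should also fall about fourfold. Only counter background stays fixed, and that is normally tens of counts per minute. Relative counting error roughly doubles, but 5,000 counts collected in a minute carry only about 1.4% error before blank subtraction, which leaves ample precision for an ordinary inhibitor comparison.

It is therefore very likely that counts will fall to a quarter while uptake per milligram, calculated with the new specific activity, stays the same. Buy a quarter as much label and go ahead with the current buffer.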